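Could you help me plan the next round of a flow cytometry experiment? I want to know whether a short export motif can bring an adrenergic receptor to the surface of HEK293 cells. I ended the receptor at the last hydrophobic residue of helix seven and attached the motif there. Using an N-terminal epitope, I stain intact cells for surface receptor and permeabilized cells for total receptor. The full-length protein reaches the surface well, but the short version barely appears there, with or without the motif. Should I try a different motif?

Keep this motif until you have tested the junction. Lysines and arginines just beyond a transmembrane helix help seat its cytoplasmic end. Your cut probably removed them, which can leave a receptor in the endoplasmic reticulum (ER) even when its motif works. A second motif could fail for the same reason.

1. Compare your endpoint with the native protein and find the first basic residue after helix seven.
2. Assemble four constructs: the bare truncation, motif only, native basic residue only, and residue plus motif. This is the decisive comparison. Surface delivery only with both suggests that the junction was hiding the motif's activity.
3. Make a control with a neutral residue in place of the basic one, to separate charge from spacing.
4. Restore helix 8 and any lipid anchor in separate constructs. Returning the whole tail cannot identify which part mattered.
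5. Keep the small N-terminal epitope. A fluorescent protein at the cut could stabilize the receptor and conceal retention.
6. Subtract background from both stains, divide surface by total signal, and average within each independent transfection. Run full-length, untargeted and ER-resident references alongside, since membrane proteins can reach the surface without specific targeting.
7. If the receptor is glycosylated, test for endoglycosidase H resistance, with PNGase F as the fully deglycosylated control. Low surface staining alone does not locate the missing protein.
8. If your cells make this receptor themselves, repeat in knockout cells with fresh reference measurements, because the native protein may assist delivery.

Support for this control comes from partial rescue of one receptor, with anchoring inferred from localization, so your four constructs must show whether it applies here. If the basic flank turns out to be intact, investigate other folding or export defects. For now, report the motif's sufficiency as unresolved and name the junction as a possible cause.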